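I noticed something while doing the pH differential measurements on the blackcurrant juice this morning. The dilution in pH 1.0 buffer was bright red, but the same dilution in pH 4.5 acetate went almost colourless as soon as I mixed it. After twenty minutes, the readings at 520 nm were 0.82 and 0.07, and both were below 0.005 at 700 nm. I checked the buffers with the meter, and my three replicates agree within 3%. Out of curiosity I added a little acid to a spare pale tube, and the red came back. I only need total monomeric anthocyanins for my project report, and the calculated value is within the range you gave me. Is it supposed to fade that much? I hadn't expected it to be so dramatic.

Yes, it's supposed to fade that much. At pH 1.0, anthocyanins are in their red flavylium form, while at pH 4.5 they mostly convert to a colourless hemiketal. The method relies on that reversible change, which you demonstrated when the acid brought the red back.

Your drop of about 91% is normal for juice rich in monomeric anthocyanins. The remaining 0.07 comes from a little pigment still in coloured forms, including any polymeric material. Your 700 nm readings show negligible haze and the replicates agree well, so there's nothing to repeat.

For the report, include these details:

- Give the mean and standard deviation in mg/L as cyanidin-3-glucoside equivalents, assuming you used the usual 449.2 g/mol and molar absorptivity of 26,900 L/(mol cm). The word "equivalents" matters because blackcurrant contains mainly delphinidin and cyanidin rutinosides.
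- State the dilution factor, path length, both wavelengths and the twenty-minute wait, so that someone else can reproduce the result.
- Cite the pH differential method as AOAC 2005.02 if that's the procedure you followed.

You can use the value you've calculated as it stands.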